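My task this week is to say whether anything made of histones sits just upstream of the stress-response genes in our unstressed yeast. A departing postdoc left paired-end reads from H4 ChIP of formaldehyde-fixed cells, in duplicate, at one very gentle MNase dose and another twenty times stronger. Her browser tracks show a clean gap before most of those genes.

Before trusting that gap, I need to know which fragments made it. Fragile nucleosomes fall below full length even under gentle digestion. Selecting full-length DNA loses them, while plotting everything buries them beneath intact neighbors.

So my main track will be the gentle digest's fragments shorter than 140 bp. The denominator matters: I must divide by the number of short fragments in that digest, then multiply by a million. After doing likewise for the strong digest, I'll look for peaks that fill the gap under gentle treatment and shrink under strong treatment.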